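A few millimetres of fat lie between a cyclist's thigh muscle and the optical sensor reading its oxygen. Shorter and longer light paths give reassuringly similar values, but both include that fat, and both probably underestimate how far muscle oxygen drops.

Genome sequencers meet something similar when two features of their data mark the same endpoint for a phage's DNA. Both can fall short. Why is unknown, but they come from one preparation. In either field, measurements with a common origin can share an error.

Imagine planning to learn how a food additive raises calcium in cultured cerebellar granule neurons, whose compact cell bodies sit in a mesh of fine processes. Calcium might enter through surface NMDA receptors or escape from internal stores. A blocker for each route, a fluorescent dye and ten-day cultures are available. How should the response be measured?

Watching only the conspicuous cell bodies would give both blocker tests a common origin, like the single patch of thigh or DNA preparation. There, store blockade can abolish the rise and the receptor blocker MK-801 do nothing, even during substantial receptor influx, probably in the processes. An entire route would be overlooked.

Measure processes, cell bodies and the whole field separately, at several additive concentrations. Then check any negative without the microscope: supply radioactive calcium with the additive for ten minutes, wash, and count what entered. If MK-801 prevents the extra uptake, allowing for its effect alone, NMDA receptors are involved.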